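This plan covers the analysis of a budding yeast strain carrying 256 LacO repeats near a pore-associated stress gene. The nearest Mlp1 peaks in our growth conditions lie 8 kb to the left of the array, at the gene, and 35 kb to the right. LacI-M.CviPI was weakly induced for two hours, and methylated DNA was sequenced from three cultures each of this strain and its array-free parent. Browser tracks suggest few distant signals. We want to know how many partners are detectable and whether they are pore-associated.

A sparse map can be a placement effect when the array lies within about 3 kb of a pore attachment site, probably because the tether restricts its movement. Our nearest anchor is 8 kb away, already in the range suited to broad discovery. We will therefore keep this strain and analyze it in the standard way.

1. We will confirm that methylation around the array exceeds that in the enzyme-expressing parent and that replicates agree. This establishes that recruitment worked.

2. We will count reads in each nucleosome-depleted region. Fixed bins would dilute the signal with poorly accessible DNA.

3. We will normalize the libraries and test each region against the parent, accepting gains with log2 fold change above 0.7 and adjusted P below 0.05.

4. We will classify accepted regions as long-distance if they are more than 30 kb from the array or on a different chromosome. The total will be reported together with the 8 kb spacing.

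5. We will divide the number of Mlp1-bound distant partners by the number of all distant partners, and compare this with the Mlp1-bound fraction of all nucleosome-depleted regions. A clear excess will support pore association. We will give a confidence interval, since a short list makes the fraction imprecise.

6. We will repeat the measurement with both MLP1 and MLP2 deleted, using a matching array-free control. Loss of distant contacts with local signal preserved will support pore dependence.

7. We will check selected pairs by targeted 3C. Absence from 4C, Hi-C or Micro-C maps will not disqualify a pair, because those assays usually miss such contacts.

If the quality checks pass and the list remains short, we will report that this viewpoint has few detectable partners under these conditions. Nothing in its position calls for relocating the array first.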